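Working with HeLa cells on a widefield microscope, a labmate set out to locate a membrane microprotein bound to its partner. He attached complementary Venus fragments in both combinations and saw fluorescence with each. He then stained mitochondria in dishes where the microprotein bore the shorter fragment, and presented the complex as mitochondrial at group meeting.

Most people would also try the shorter fragment first, expecting it to interfere less. Yet either fragment can obscure a microprotein's targeting signal, so his other combination could be glowing somewhere else. He should image the two in parallel against markers for every candidate organelle, including the endoplasmic reticulum. He should then repeat with the opposite terminus tagged and across a range of plasmid doses, starting low, and present each pattern separately. His current images support a mitochondrial location for one configuration and cannot rule out any other site.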